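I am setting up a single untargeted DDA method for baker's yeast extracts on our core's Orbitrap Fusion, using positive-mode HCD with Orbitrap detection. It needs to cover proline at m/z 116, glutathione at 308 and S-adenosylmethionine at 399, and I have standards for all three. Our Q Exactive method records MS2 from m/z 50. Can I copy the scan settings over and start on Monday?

A straight copy could make glutathione and S-adenosylmethionine look overfragmented when their heavy ions were simply poorly detected. On the Fusion, sensitivity falls beyond about five times the first mass, meaning 250 with your setting.

Use m/z 85 for the main method, moving that limit near 425. Get proline's fragment at 70 from an extra injection starting at 50.

This may not hold on every Fusion, as labs disagree. Before Monday, acquire your standards from 50, 70, 85 and 100 at constant collision energy and ion filling, then compare absolute heavy ion intensities.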